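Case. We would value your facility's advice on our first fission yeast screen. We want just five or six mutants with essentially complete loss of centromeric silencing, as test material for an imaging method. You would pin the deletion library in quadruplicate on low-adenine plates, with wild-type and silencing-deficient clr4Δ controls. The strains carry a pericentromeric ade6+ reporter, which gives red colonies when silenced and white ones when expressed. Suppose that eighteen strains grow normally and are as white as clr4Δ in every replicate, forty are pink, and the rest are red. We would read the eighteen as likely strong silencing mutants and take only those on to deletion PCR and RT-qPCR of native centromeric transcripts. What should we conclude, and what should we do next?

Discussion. White colour tells me that red pigment is missing, which is one step removed from loss of silencing. I need to work out whether that gap could spoil their shortlist.

From what I know of adenine synthesis, a block upstream of Ade6 prevents the pigment precursor from forming, so such mutants would be white with silencing intact. They would also need adenine and should grow poorly when it is limiting, whereas these eighteen grow normally. Some could slip through, as could mutants that alter pigment handling, but their native centromeric transcripts would be at wild-type levels. The planned RT-qPCR removes them.

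Could the reporter itself mislead me? A rearrangement, or a stray functional copy of ade6, could give white colonies in all four replicates if they share a source. A mutant might also derepress the inserted gene more than the surrounding repeats. Again, measuring native transcripts against clr4Δ settles the matter, and deletion PCR catches a misidentified strain.

Then I wonder about the forty pink strains. Some may have strong defects at the native repeats, and ignoring them would matter if the aim were a complete catalogue. But these people want five or six test strains. A missed mutant costs them nothing as long as enough of the white ones hold up.

Is that likely? They need about a third of the eighteen to pass. I know that fission yeast has more than a dozen nonessential genes in the Clr4 complex and the RNA interference machinery whose loss strongly derepresses these repeats. Not all will be present and correct in the library, but the number makes their target realistic. If they fall short, the pink strains will still be available.

None of these objections changes the plan, and I am fairly confident it will deliver. They should treat the eighteen as likely strong silencing mutants, take only those through deletion PCR and RT-qPCR, and keep five or six confirmed deletions whose transcript levels are closest to those of clr4Δ.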